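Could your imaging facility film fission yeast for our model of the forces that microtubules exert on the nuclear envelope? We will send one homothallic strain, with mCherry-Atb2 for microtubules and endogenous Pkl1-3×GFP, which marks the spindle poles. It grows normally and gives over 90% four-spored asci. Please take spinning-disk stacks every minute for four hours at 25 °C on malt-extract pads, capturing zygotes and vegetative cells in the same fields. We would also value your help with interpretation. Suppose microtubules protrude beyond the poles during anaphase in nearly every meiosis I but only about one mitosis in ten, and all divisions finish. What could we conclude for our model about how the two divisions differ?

The filming is feasible, and having zygotes and vegetative cells in the same fields controls for temperature, medium and illumination. Protrusions in nearly every meiosis I against one mitosis in ten would naturally suggest that meiotic poles anchor microtubules less firmly, or bear more force.

Imaging seems unlikely to manufacture that contrast. One-minute sampling could miss brief mitotic events, but anaphase spans many frames. Light damage should be broadly shared. Cytoplasmic astral microtubules can resemble protrusions, though they are routine in mitotic anaphase and would hardly explain a meiotic excess.

What both divisions share, however, is tagged Pkl1, and this protein is more than a pole marker. It is the kinesin-14 that helps anchor microtubule minus ends at the poles against outward sliding driven by Cut7. When that anchoring fails, minus ends push past the poles into the envelope. A bulky triple GFP on the only version of Pkl1 could therefore produce exactly the feature being scored, and protrusions in a tenth of mitoses would fit a mild defect.

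Normal growth and four-spored asci offer little reassurance, because cells can complete division with poor Pkl1 function. Nor does the internal comparison cancel the problem. Weakened anchoring might suffice for a short mitosis yet fail in the longer-lived meiosis I spindle, creating a difference that untagged cells barely show.

I would conclude only that the divisions differ in protrusion frequency in this strain, and would not yet fit a normal meiotic force or anchoring parameter. We should film it alongside one matched control carrying untagged Pkl1, the same mCherry-Atb2 and a Sid4-GFP pole marker. If the contrast persists there, it belongs in the model as a difference in protrusion, with force still inferred. I cannot say that the tag is defective, but I am confident that the risk is too direct for this strain alone to settle the question.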